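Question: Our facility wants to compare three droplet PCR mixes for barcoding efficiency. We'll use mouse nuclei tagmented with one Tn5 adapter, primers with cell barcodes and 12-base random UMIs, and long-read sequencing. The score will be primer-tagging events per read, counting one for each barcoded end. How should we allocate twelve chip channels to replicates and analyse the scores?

Best answer: Before allocating channels, notice that your score equates the number of labels with the number of times a label was delivered. That breaks down when a molecule can reproduce its own label, as a strand with self-complementary ends may do in the presence of polymerase.

A single adapter gives you such strands, and the second tag probably often comes from a hairpin copying the first. Your score would overstate tagging by primers, and might favour a mix that merely encourages folding. Replication would not remove that bias.

Expect the two UMIs to be the same in most dual-barcode reads. A rough guide is 80%, but it comes from one platform, and your mixes may shift it. These reads are perfectly good, with the benefit that each tag can correct errors in its partner.

Use four independent nuclei preparations, each split across the three mixes. In every channel, separate matched from unmatched UMIs with an edit-distance limit calibrated on within-cell shuffles. Report matched, unmatched and single-barcode fractions separately, taking only unmatched pairs as evidence of a second primer. Then compare the mixes, within preparations, on deduplicated fragments per cell at equal depth, including all three classes.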